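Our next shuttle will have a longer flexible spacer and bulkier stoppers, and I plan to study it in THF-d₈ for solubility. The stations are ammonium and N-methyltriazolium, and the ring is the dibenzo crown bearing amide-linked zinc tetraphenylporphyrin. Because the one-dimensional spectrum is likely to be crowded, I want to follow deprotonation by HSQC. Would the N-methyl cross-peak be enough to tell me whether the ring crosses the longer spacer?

Use the HSQC to follow three other sets of protons, and expect the methyl cross-peak to move downfield in the proton dimension, by around half a ppm. This crown reverses the ordinary upfield response across different spacer lengths and stoppers. Reading the methyl conventionally would lead you to blame your spacer for a failure that had not occurred.

Collect spectra of the protonated, deprotonated and reprotonated sample, with a carbon window wide enough for the triazolium C–H. Take a normal proton spectrum each time too, in case that cross-peak is weak.

The main switching shifts in THF resemble those in dichloromethane. Search about 1.5 ppm downfield for the triazolium C–H, about 0.7 ppm downfield for the CH₂ beside it, and about 1.2 ppm upfield for the CH₂ groups around the ammonium. These are the customary markers of charge and crown binding, albeit without a separate positional measurement behind them for this crown.

Withhold the claim if they contradict one another or fail to recover. Otherwise, conclude that the ring crosses your spacer reversibly.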